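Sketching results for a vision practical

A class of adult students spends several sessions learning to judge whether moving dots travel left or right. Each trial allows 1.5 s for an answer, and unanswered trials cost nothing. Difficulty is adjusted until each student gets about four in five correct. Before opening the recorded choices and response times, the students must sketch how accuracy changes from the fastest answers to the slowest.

Sketch an early peak, then a gradual descent to roughly 50% at 1.5 s, with hardly any unanswered trials. Even an unpenalized limit can lead people to demand less evidence as time runs out, making their last answers nearly guesses. Easier stimuli simply have further to fall. A model with a constant evidence requirement instead levels off above chance, potentially some 20 points too high. Laboratories disagree on how general this is, so check: count omissions and read a fitted accuracy curve at the deadline itself, because the slowest bin overstates the endpoint.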